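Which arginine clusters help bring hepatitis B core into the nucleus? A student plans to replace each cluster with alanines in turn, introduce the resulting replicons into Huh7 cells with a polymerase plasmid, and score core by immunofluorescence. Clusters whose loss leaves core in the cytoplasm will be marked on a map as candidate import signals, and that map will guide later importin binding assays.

The map assumes that cytoplasmic staining is caused by the missing cluster, so consider what else produces that staining.

First, these clusters overlap the polymerase gene, and most mutants there cannot replicate unaided. The natural response is to supply plenty of polymerase. According to reports in Huh7 cells, however, adding it tends to leave fewer cells with mainly nuclear core, and large doses weaken accumulation more than small ones. A dispensable cluster could thus look necessary for import. It follows that the dose should be modest. For 1,000 ng of replicon, start under 200 ng, a usable ratio that has not been shown to be the best.

Second, some drop can persist at that dose. Each mutant therefore needs a partner well in which empty vector replaces polymerase.

Third, loss of import is relative to wild type, whose nuclear share can be considerable at early times or low expression. Measure it alongside, matching dose, harvest and antibody, and verify similar core abundance by immunoblot.

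Send a cluster on to binding assays only if its mutant is less nuclear than wild type in the partner wells too.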